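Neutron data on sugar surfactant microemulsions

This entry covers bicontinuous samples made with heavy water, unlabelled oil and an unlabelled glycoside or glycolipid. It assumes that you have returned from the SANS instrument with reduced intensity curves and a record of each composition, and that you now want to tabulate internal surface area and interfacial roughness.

1. Subtract an independently constrained background, because floating backgrounds hide excess signal.
2. Fit I = Kq⁻⁴exp(−q²t²) provisionally. Sugar headgroups probably add scattering that lowers roughness t and raises S/V, even in good fits.
3. Plot q⁴exp(q²t²)I against q, because only a plateau supports the model. Salt-free, deprotonated di-rhamnolipid may have none.
4. Calculate (d/2)(S/V)/[φ(1−φ)] from the peak period d and oil fraction φ of oil plus water. Values well above 6–7 suggest inflation.
5. Label both results apparent given a plateau. Otherwise withhold them and report d.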